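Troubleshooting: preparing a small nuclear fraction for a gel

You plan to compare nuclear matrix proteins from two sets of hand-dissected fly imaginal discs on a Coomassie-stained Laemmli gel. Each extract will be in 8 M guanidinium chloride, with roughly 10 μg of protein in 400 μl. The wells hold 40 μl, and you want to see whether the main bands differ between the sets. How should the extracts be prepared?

Precipitate and concentrate them first.

Cleanup can be an unnecessary step when fly nuclear matrix extract is abundant and the question is qualitative. At about 3 M guanidinium, such extracts give usable patterns despite forming an aggregate with dodecyl sulfate, provided the wells are flushed and the buffer is changed early in the run.

Your protein concentration rules that out. Reaching 3 M would take 400 μl to nearly 1,070 μl. After adding sample buffer, a full well would hold about 0.3 μg spread over many bands, which is too little for a Coomassie profile.

Add nine volumes of cold ethanol to each extract, chill, and spin hard. Wash the pellet with cold 90% ethanol, taking care because it may be invisible. Let it dry briefly, dissolve it in about 30 μl of 1× Laemmli buffer, and boil. Handle both sets identically, since precipitation can also lose protein.

This concentrates the sample and removes the guanidinium together. Load each sample whole and run the gel as usual.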